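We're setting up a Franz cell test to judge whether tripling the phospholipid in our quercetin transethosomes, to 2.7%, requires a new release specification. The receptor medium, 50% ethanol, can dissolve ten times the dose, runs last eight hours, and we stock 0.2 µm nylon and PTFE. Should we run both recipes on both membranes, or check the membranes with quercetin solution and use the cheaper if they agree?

Receptor saturation is the usual fear, but your tenfold margin covers it. My concern is the supposedly neutral material between sample and assay, since extensive surfaces catch some things while letting others by. Wipes used to collect salmon mucus spare one immune protein but lose another, probably by binding it.

Likewise, free drug cannot vouch for vesicles. Your membranes should agree on solution, but nylon slows lipid-rich transethosomes roughly threefold, probably by holding them. You could specify slower release for a recipe that is faster on PTFE.

Run both recipes on both, presoaked, with about six replicates and a solution control. Compare rates and lags, and measure retained drug after sonicating each membrane in ethanol for 15 minutes. Choose low retention and short lags for both recipes. Give no credit for a large solution-to-vesicle gap, which the membrane itself can produce.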